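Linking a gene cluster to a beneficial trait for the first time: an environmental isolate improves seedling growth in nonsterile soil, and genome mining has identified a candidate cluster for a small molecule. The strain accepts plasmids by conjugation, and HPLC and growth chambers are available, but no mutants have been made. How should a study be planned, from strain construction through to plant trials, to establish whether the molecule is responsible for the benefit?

I would build the study around a clean deletion and its complement, testing whether molecule and benefit disappear and return together.

- Delete a core biosynthetic gene in frame using a conjugated suicide vector, sequence the mutant, and complement chromosomally, since plasmids get lost in soil. Choose a step after any intermediate that soil, roots or neighbors might supply, because a mutant blocked earlier could test negative in culture yet finish the molecule in soil.
- Compare all three strains by HPLC in several media, then purify the cluster-dependent peak and send it for MS and NMR.
- Test those strains and a mock inoculum in nonsterile soil, starting with 12 randomized, separately watered pots each and three independent runs. Measure dry weight.
- Count tagged strains on roots, because poor colonization could explain a lost benefit.
- Look for the molecule in the rhizosphere, including the mutant's, and try rescuing the mutant's benefit with realistic doses.

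If the benefit vanishes in sterilized soil, suspect pathogen suppression or another community effect.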